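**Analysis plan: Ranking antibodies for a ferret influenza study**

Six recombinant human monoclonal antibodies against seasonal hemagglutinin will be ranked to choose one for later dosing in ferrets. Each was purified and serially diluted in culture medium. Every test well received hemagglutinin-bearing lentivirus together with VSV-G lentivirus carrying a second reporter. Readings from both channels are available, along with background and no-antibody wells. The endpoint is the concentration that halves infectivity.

Rejecting the VSV-G standard because the project involves ferrets would waste usable data. Nonspecific VSV-G neutralization is a concern when ferret serum is in the well, even after heat and enzyme treatment. These wells contain purified antibodies in medium, so we will normalize as usual. Each background-subtracted channel will be expressed as a fraction of its no-antibody value. After the routine check that VSV-G is flat, we will divide the hemagglutinin fraction by the VSV-G fraction, fit the curves, and rank the antibodies by their 50% inhibitory concentrations.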